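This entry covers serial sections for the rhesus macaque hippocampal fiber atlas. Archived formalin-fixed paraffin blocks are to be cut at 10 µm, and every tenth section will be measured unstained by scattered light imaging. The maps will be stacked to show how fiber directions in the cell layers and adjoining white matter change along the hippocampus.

Most people would start by putting the slides through xylene. In 5 µm human hippocampal sections, that step can erase the gray matter orientations obtainable in wax while sparing those in white matter. Whether thicker macaque sections behave alike has to be checked.

1. Scan each section in paraffin, so that its map is saved before any solvent touches it.
2. Set a separate, shorter exposure below saturation, because waxed sections are much brighter. As a guide, one rig uses 7 ms in wax and 125 ms otherwise.
3. Dewax a scanned spare, readjust the exposure and rescan. Inspect the cell layers for clear peak pairs that agree locally and ignore cutting marks, since white matter can look fine even when these are gone.
4. Stain for anatomy afterward, and rescan if useful. In human brain, routine hematoxylin and eosin or Luxol fast blue recovers some gray matter signal, with no promise of all of it.
5. Keep to one preparation stage, so that processing differences cannot resemble anatomy. Build this atlas from the paraffin scans.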